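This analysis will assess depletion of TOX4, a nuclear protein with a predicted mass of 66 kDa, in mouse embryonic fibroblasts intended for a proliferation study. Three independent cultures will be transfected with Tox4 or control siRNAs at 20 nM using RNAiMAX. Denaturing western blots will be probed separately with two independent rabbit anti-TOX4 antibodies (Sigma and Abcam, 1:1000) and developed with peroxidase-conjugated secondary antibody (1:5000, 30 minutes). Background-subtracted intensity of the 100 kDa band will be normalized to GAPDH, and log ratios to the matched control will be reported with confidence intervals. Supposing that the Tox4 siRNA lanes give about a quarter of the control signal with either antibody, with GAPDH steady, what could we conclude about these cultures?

The first issue is whether a band at 100 kDa can represent a protein predicted to be 66 kDa. Migration in SDS gels depends on composition and detergent binding as well as mass, and proteins with extensive disordered, proline-rich or acidic regions often run slowly. TOX4 has this kind of composition, so the discrepancy is plausible.

A cross-reacting protein remains conceivable, but it would have to be recognized by two independent antibodies, migrate at the same position, and fall by the same amount specifically after Tox4 siRNA treatment. That combination is much less likely than the band being TOX4. Sharing a secondary antibody does not provide a good alternative explanation, since a nonspecific secondary band would have no reason to follow the knockdown. An unrelated, unchanged protein beneath the band would make the depletion look smaller than it is.

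The second issue is quantification. Peroxidase signals can be nonlinear, and abundant GAPDH can saturate and conceal uneven loading. However, explaining away this result would require roughly fourfold underloading of the knockdown lanes consistently across cultures, which is implausible with ordinary matched loading. Modest nonlinearity could shift the exact percentage, so the numerical estimate should come from unsaturated exposures.

The supported conclusion is that the 100 kDa band reports TOX4 and that the siRNA treatment reduced the protein by about 75% relative to matched controls. This corresponds to a log2 ratio near −2, with precision given by the confidence interval across the three cultures. The figure is a population average at the time of harvest, so it does not distinguish uniform partial depletion from stronger depletion in most cells. These cultures are substantially depleted of TOX4 and are suitable for the planned proliferation study.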